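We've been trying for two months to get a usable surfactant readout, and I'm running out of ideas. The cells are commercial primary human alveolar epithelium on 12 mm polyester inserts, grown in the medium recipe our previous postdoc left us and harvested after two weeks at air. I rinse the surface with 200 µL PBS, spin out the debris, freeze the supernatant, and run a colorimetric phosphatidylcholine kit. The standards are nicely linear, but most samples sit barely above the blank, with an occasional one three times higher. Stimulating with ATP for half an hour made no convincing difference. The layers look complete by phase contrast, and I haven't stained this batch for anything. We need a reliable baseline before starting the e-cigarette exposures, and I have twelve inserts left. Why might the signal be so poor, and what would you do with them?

My best bet is that few type II cells remain, since they usually lose that identity on inserts, especially in serum. Your wash may also be below the kit's range, with occasional highs from cell debris, and hard spins pellet surfactant.

Stain two inserts for pro-SP-C and HTII-280. On four, pool two sequential 100 µL washes across the inserts, spin at only 300 g for five minutes, and use a fluorometric assay with a spiked control. Hold the other six.

If HTII-280-positive type II cells are plentiful, split those six between vehicle and 100 µM ATP for two to three hours, turning to LC-MS if the signal stays low. If they're scarce, restart with early-passage cells in serum-free medium containing CHIR99021, FGF7, dexamethasone, cAMP and IBMX before attempting exposures. If your cells are fetal and you lift at confluence, also try 7 to 14 days submerged first, which may let more type II cells accumulate.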